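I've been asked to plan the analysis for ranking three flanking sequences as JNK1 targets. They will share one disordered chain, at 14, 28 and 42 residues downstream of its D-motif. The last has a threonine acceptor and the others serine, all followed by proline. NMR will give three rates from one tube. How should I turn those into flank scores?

Variation in kinase activity needn't trouble me, since all three sites see the same enzyme.

I do have targets differing in several respects, with only one of interest. Correcting for a conspicuous difference that has little effect adds bias, while leaving the influential difference untouched. If I adjusted for tether length, I would inflate the distant scores. If I ignored the acceptor, I would blame the third flank for its threonine.

In this range, roughly 13 to 43 residues downstream, JNK1 rates mainly reflect flanks and acceptor, serine being faster. Position would matter greatly for an upstream site, but I have none. I can't assume a fixed serine advantage, so I'll request serine at all three sites, fit p(t) = 1 − exp(−kt), and rank the uncorrected constants. Since other labs get mixed results, I'll also request a construct with the outer segments exchanged, and check that each score follows its sequence.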